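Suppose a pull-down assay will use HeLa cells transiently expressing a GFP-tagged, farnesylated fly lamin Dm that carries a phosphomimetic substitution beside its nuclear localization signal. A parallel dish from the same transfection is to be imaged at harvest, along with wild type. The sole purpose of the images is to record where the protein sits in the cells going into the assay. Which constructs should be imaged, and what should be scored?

An intact farnesylation motif (CaaX) hides much of one such mutant's failure to accumulate in the nuclei of human cells. Before declaring a residue unimportant, you should therefore compare mutant and wild type with and without a working motif. Here, however, the images only document the cells being harvested. Any compensation by CaaX is part of the behaviour you are describing, and a disabled version would tell you about a protein those cells do not contain. Image the intact constructs at harvest, and record rim, nucleoplasmic and cytoplasmic signal.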